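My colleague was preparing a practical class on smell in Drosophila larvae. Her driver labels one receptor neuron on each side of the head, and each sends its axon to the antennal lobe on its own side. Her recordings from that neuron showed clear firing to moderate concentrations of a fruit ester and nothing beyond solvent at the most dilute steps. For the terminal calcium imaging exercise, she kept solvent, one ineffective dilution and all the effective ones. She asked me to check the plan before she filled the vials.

The plan is sound. The question I checked was whether the microscope would collect signal from many more neurons than her electrode had.

That happens in an adult fly glomerulus, where dozens of similarly tuned axons converge. A slight rate increase shared by N independent axons becomes up to √N times easier to detect when they are imaged together. In that setting, discarding dilutions because individual cells seemed unresponsive can throw away measurable responses.

Her preparation has a single labeled axon in each lobe, so the factor is √1, or one. The terminal reports on the very cell she recorded, with no population to average over. Her spike curve is thus a reasonable guide to the useful concentrations, and a longer run of faint dilutions would probably waste class time.

I told her to fill the vials as planned. The students should draw a region around the terminal, divide the fluorescence change by its baseline, and average presentations for each larva. They should then check that responses exceed solvent and increase along the series.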